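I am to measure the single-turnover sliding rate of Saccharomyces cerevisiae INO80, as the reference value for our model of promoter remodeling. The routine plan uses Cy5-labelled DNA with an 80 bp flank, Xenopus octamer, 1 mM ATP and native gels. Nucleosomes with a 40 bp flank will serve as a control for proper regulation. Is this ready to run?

I want a number that describes one organism, yet half of the reacting pair comes from another. Proteins that evolve together can depend on small details of each other's surfaces. A distant relative may preserve the outline of a reaction and still change its speed, and a control made of the same material shares the defect.

My borrowed half is the octamer. I couldn't deduce the size of the error, but for INO80 it is known: frog nucleosomes slide about 45-fold more slowly than yeast ones at 10°C, probably because they favor a ground state. The short flank won't warn me, since it slows sliding about 100-fold with either source. I would pass my control and hand the modelers a rate that is far too low.

So the plan isn't ready until the histones match the enzyme. I'll assemble nucleosomes with yeast H2A, H2B and H3, retaining only H4 from Xenopus, as that costs twofold at most. I'll use 40 nM enzyme and 10 nM nucleosomes. At 30°C the long-flank reaction will be nearly over within 15 seconds, so I'll work at 10°C, fit the rise to a single exponential, and report both temperature and histone source with the rate.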